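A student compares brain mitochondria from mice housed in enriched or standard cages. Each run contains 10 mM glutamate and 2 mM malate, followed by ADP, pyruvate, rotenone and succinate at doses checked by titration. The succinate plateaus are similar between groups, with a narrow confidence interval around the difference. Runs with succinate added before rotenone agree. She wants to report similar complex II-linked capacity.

Question 1. Her runs start with glutamate and contain no added α-ketoglutarate. Why does that matter?

Answer. Earlier substrates still act after rotenone. Glutamate helps remove oxaloacetate, an inhibitor of complex II.

Question 2. When would matching plateaus be suspect?

Answer. They would be suspect after starting with α-ketoglutarate and malate, which can suppress succinate respiration and hide a difference, probably by favouring oxaloacetate formation.

Question 3. What should she do?

Answer. Her starting substrates avoid that problem, so she should compare the plateaus as usual and report similar capacity, giving the confidence interval.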